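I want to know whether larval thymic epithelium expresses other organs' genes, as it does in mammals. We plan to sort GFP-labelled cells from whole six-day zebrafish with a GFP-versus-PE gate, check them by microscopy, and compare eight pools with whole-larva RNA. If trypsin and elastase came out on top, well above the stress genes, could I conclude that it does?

Best answer: Your only evidence that this RNA is thymic would be the glow of cells drawn from an entire animal. When unrelated things share an identifying sign, one gets credited with the other's traits. Botanists meet this in chickpea, where pinkness normally marks root nodules housing bacteria, yet hormone treatment produces empty ones that turn pink too.

Your counterpart would be pancreatic cells, whether autofluorescent or weakly expressing the reporter. They make so much enzyme RNA that a few could mimic exactly the biology you hope for.

So no. In rare-cell sorts compared with whole larvae, pancreatic enzymes can beat real markers and stress genes, probably through co-sorting that neither your gate nor microscopy excludes. Eight pools would simply reproduce it, as would qPCR on the sorted RNA. Look for established thymic markers, which may lie far lower, and make the claim only if in situ hybridization in intact larvae puts the enzyme transcripts in the thymus.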